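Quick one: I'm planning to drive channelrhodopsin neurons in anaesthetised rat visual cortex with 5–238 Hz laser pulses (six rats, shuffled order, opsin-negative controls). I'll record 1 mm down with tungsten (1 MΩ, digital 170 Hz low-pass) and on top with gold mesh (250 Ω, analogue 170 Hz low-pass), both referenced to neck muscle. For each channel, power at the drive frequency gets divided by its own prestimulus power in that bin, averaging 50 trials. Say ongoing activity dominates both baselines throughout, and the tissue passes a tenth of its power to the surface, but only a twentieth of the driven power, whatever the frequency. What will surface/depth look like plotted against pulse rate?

Your two recording chains will colour the signal differently. The tungsten's high impedance can combine with cable and amplifier capacitance to attenuate it, the mesh averages over more tissue, and the analogue and digital filters may roll off quite differently towards 238 Hz. However, you divide each channel by its own baseline at the same frequency, so any linear electrode or filter gain multiplies both terms and cancels. That would fail if the baseline sank into instrument noise, but you have ongoing activity dominating throughout. Spatial averaging is already included in the fractions you assume reach the surface.

The laser can also generate pulse-locked voltages on tungsten or gold. These would not cancel, since they are absent before the stimulus, but anything large enough to rival the driven signal should show in your opsin-negative rats. The neck reference can add muscle and cardiac activity to both channels, though under anaesthesia this should be modest and is not locked to the pulses.

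That leaves the arithmetic. If baseline power at depth is B and driven power is D, the depth value is D/B. At the surface it is D/20 divided by B/10, which is half as much. Any resonance or decline in the cortex's response changes D for both channels together.

You should therefore see a flat line at about 0.5, or −3 dB, including above the 170 Hz cutoff. This assumes the driven peak stands well above background. If your stimulation bin includes ongoing power and the response becomes weak, both normalised values approach one, and so does their ratio. Subtracting one from each normalised value before dividing recovers 0.5 wherever there is a measurable response.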